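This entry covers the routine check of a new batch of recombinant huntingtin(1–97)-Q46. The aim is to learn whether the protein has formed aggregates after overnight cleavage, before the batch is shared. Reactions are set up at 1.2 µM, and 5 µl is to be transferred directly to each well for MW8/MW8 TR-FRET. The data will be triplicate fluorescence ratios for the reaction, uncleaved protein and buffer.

Aggregates diluted below roughly 40 nM monomer equivalents read blank in this assay. These wells contain 1 µM, where it tracks aggregation to the plateau, so follow the normal procedure.

1. Add 1 µl containing 1 ng MW8-terbium and 10 ng MW8-d2 to each sample, because those amounts suit a 6 µl well.
2. Allow one hour at room temperature for binding, then read.
3. Calculate the buffer mean plus three standard deviations to separate signal from noise.
4. Record the batch as aggregated if it clearly exceeds both that threshold and the uncleaved control.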